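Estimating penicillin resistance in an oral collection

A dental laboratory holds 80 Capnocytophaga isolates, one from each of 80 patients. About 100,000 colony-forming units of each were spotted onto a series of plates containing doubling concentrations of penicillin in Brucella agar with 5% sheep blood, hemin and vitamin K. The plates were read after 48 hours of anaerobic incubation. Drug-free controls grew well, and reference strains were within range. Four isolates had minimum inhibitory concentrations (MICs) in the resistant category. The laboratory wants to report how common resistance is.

Before accepting a low penicillin resistance rate in anaerobically grown Capnocytophaga, look at how the MICs were obtained. Gradient strips tend to read too low in these organisms, so a rate based on strips is a probable underestimate until the susceptible isolates have been retested by agar dilution. Here, every isolate was tested on agar containing known concentrations of the drug. That is agar dilution, the reference method itself, so the ordinary calculation applies and no second round of testing is needed.

1. Confirm that the run is valid. The drug-free plates supported good growth and the reference strains gave their expected MICs, so the readings can be accepted.

2. Fix the denominator. Each patient contributed one isolate, so there are no repeats to remove and n is 80.

3. Classify every MIC against the same breakpoint, recording its value and source. This gives a resistant count, x, of 4.

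4. Calculate the proportion as p = x/n. Here it is 4/80, or 5%.

5. Calculate a 95% confidence interval. The Wilson interval behaves well with small counts. With z = 1.96, its limits are [p + z²/(2n) ± z√(p(1 − p)/n + z²/(4n²))] / (1 + z²/n), which come to about 2% and 12%.

6. Report the method with the result: "By agar dilution, 4 of 80 isolates were resistant to penicillin (5%, 95% confidence interval 2% to 12%)."

The laboratory can conclude that resistance was uncommon in this collection. The interval expresses the uncertainty in extending that finding to similar patients, and a larger collection would narrow it. There is no reason to adjust the figure upward or to attach a warning about resistance missed by strips.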